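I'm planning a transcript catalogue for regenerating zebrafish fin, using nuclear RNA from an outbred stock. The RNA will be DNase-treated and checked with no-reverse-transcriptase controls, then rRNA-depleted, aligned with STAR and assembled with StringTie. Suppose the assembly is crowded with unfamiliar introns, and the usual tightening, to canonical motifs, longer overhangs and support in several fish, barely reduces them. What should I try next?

Best answer. Most people would blame genomic DNA, but your digestion and controls already address that.

I would look at the combination of repetitive input and small departures from the reference. An algorithm charged for every mismatch can sometimes lower its bill by jumping from one copy of a sequence to a similar copy nearby. Filters designed for random noise do poorly against this, because the jump is reproducible and both halves match well.

Nuclear RNA brings you introns with their transposons, and outbred fish bring polymorphisms. Together they could inflate your catalogue with isoforms that exist only in the alignment.

STAR is known to manufacture introns between repeats in human and plant data, including ones that survive filters like yours. For fin nuclei this is a suspicion, which you can test. Go back to the alignments and run EASTR on each sample. It looks for resemblance between the sequences surrounding the donor and acceptor, then asks how many times those sequences occur in the genome. Screen your guide annotation as well, remove the flagged alignments and reassemble.

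If this is the explanation, the removals should be overwhelmingly unannotated, and unfamiliar introns should decline while reference transcripts are almost all retained. Inspect any losses in tandem gene families, where real splicing can join similar sequences. If little is flagged, look for another cause before changing thresholds again.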